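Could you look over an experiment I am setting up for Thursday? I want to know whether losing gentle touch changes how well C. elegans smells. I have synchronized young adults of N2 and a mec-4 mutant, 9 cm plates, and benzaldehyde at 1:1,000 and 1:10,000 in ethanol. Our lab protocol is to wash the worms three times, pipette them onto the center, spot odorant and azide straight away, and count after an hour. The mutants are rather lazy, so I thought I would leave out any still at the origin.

Let both strains spread out for 15 minutes before any benzaldehyde goes on. Washed mec-4 worms clump for about that long, so your protocol would give N2 the fresh gradient and the mutants a faded one. That could hide better smelling in the mutant. Dropping worms at the origin cannot correct for those that left late.

1. Plate the washed worms on unseeded agar without odorant or azide, and wick away the liquid.
2. After 15 minutes, check that the clumps are gone. If they need longer, extend the wait for both strains.
3. Spot 1 µL of odorant and, opposite it, 1 µL of ethanol.
4. Five minutes later, add 1 µL of 1 M azide to each spot. Applied at plating, it could trap wanderers before there is any odor.
5. Keep every plate at 18–22°C for the same period, longer than 2 hours.
6. Count paralyzed worms in equal areas around the spots and calculate (odor − control) / (odor + control).

Record the fraction trapped, and confirm that ethanol-only plates score near zero. These timings come from experience with one allele, so watch a pilot plate before Thursday.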